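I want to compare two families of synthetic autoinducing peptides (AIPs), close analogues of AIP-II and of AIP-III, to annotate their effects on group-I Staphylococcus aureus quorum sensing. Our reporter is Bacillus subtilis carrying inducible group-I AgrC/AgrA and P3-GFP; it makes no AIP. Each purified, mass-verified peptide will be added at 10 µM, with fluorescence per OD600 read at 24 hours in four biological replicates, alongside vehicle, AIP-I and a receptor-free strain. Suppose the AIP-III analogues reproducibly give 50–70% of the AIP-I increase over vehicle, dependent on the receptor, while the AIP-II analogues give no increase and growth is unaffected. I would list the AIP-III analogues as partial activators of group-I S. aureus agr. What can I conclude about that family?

Let's start with the peptide going into the well. It's purified and mass-verified, growth is unaffected, and the signal needs the receptor, so autofluorescence, an OD artefact or direct action on P3 won't explain it. Something is signalling through AgrC/AgrA. That's curious, though, because native AIP-III inhibits group-I agr. Close analogues could switch to activation, but is the molecule we added the one doing the work?

It spends 24 hours with Bacillus, which ordinarily secretes several proteases. The tail could be trimmed, or the thiolactone could open. Ring opening should just destroy activity, but the tail helps determine whether an AIP activates or blocks, so a trimmed product could behave differently. That product would need the receptor too, and checking the starting mass wouldn't catch it. The silent AIP-II analogues don't settle this, since they'd yield different products. Meanwhile, AIP-I could be decaying, shrinking our yardstick.

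Now suppose the peptide arrives intact. It meets an induced receptor in a foreign membrane, with no competing AIP. If AgrC and AgrA are plentiful, a ligand that barely activates each receptor could give substantial output at 10 µM. GFP then accumulates, and if the AIP-I response hits a ceiling, a feeble agonist could reach 50–70% of it. Replicates would reproduce that faithfully.

In group-I S. aureus, that same peptide would meet native receptor levels and compete with the cell's own AIP-I. It might activate too weakly to matter while displacing the full agonist, so the annotation could point in the wrong direction. Nothing in this reporter experiment excludes that.

So I'd record the family as giving receptor-dependent, submaximal activation in the B. subtilis reporter at 10 µM and 24 hours, and hold off on calling them partial activators of S. aureus agr. I'd let that label depend on a dose series in group-I S. aureus, reading RNAIII over the first few hours, with and without added AIP-I to distinguish activation from inhibition.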